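Identical treatment favours whichever candidate happens to like the treatment. Take gene-finding programs, which learn from known genes with some surrounding DNA attached. Supply the customary long stretches, and one program gets markedly worse at locating exons while another hardly changes. Nobody knows why, but the shared input tilts the contest.

Or take APE1, an enzyme that cuts DNA where a base is missing. Attach a peptide to that site, and it seems uncuttable in the usual buffer. Lower the magnesium and pH, and slow cutting appears, again unexplained. Both verdicts depend on a setting that nobody meant to study.

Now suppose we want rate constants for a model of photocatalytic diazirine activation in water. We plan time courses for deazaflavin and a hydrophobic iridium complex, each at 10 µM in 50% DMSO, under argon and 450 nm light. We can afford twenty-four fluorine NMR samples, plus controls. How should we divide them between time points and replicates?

Before dividing anything, notice that two unlike molecules have been assigned one environment. If it handicaps either, every replicate inherits the handicap. Our solvent stands where the flanking DNA and magnesium stood, and we risk putting tight error bars around a deazaflavin rate that is too low for water.

Here, unlike in those examples, we know the reason. Excited deazaflavin turns DMSO into dimethyl sulfone, and doing so shortens its life. Your curve would mix activation with catalyst decay. So move deazaflavin into phosphate-buffered saline, with only the 2% DMSO from its stocks. Since the model concerns water, use a water-soluble iridium analogue in that buffer too. Then spend your samples on triplicates at 1, 2, 5 and 15 minutes, and estimate rates from the points before conversion is complete.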